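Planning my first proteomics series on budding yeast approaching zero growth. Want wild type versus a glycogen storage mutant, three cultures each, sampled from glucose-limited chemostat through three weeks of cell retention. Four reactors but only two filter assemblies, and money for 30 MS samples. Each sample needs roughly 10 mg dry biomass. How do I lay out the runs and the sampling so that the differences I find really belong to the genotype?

Run three blocks, each with one wild type and one mutant side by side, and sample every culture five times. That uses your 30 samples and keeps genotype separate from run date.

1. Use an isogenic parent and independent precultures, ideally from three independent mutant isolates.
2. Share one medium batch within each block, and swap strains between reactors and filters across blocks.
3. Establish chemostats at 0.025/h and switch all six at the same age, say seven volume changes, with steady state confirmed. A longer chemostat phase can raise maintenance and lower viability during retention in Pichia, so match it as a precaution in your yeast. The spare reactors can start the next pair, timed for when the filters come free. If the filters are delayed, inoculate later instead of holding cultures in chemostat. Allow about four months, including one repeat.
4. Sample at steady state and on retention days 2, 7, 14 and 21, since growth rate falls fastest early. Freeze duplicate pellets immediately. At 4 g/L, 10 mg is only 2.5 mL, but include withdrawals in your biomass balance.
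5. Measure dry weight, viability, glycogen and trehalose throughout. Dead cells are retained, so poorer mutant survival can masquerade as regulation. Load equal protein, because glycogen alters dry weight.
6. Prepare all samples together and randomise MS order within blocks.
7. Model genotype, time, their interaction and block, with culture as a random effect and false discovery rate control. If growth rates diverge, also compare at matched rates.

If pooled quality controls count towards your 30, drop day 14 and keep every replicate. Confirm key hits in a complemented mutant.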